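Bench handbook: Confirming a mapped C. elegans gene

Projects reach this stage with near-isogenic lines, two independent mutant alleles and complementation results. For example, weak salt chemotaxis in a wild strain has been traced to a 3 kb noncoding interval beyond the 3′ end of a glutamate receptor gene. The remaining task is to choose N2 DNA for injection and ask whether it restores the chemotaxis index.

1. Begin with overlapping fosmids spanning about 25–40 kb both upstream and downstream of the gene. One clone covering gene and interval may fail, because mapping misses essential elements that do not vary.
2. Inject them together, at about 10 ng/µL apiece with a fluorescent marker, so recombination can rebuild the region.
3. Run single-fosmid, compact-construct and marker-only lines alongside, to learn whether the combination is necessary.
4. If it is, shorten each end and reassay. Only one locus supports these lengths, so yours may need less.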